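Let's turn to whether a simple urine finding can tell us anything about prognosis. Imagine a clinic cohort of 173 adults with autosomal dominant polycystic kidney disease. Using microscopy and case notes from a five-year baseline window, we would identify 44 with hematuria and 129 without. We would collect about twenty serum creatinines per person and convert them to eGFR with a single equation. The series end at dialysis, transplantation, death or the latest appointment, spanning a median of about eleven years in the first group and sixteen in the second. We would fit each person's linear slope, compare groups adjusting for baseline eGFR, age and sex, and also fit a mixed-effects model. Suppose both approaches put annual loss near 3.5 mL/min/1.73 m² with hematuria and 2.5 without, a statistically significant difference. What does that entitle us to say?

Unequal follow-up is the first concern, since fast progressors reach dialysis and stop contributing. Yet twenty measurements over eleven years, with scatter of roughly 5 mL/min/1.73 m², determine an individual slope to about 0.35 per year, against a total fall near 40. The shorter series are therefore ample. Dropout driven by observed eGFR is largely accommodated by the mixed model, and faster decline would itself shorten follow-up.

Curvature could also matter, because eGFR often holds steady before falling, so patients further along can show steeper slopes. Adjustment for baseline eGFR and age should reduce this, provided it applies to the slopes. If decline accelerates, the extra five years would tend to steepen the comparison group's slope and narrow the gap. Any remaining difference in disease severity would limit a causal claim while leaving hematuria useful as a marker.

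The result supports saying that documented baseline hematuria is associated with faster loss of kidney function in this cohort, by about 1 mL/min/1.73 m² yearly, or roughly 10 per decade, after the stated adjustments. It does not show that bleeding causes the loss, that hematuria adds information beyond kidney volume or genotype, or that it predicts an individual's course accurately.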